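Dear colleague,

Two melting curves, one with ligand and one without, can lie right on top of each other even when the protein binds that ligand well. The likely explanation is that it was purified with ligand already aboard.

Something comparable happens when a protein is given two close cysteines for a crosslinker to fasten. Crosslinking may barely change its activity, probably because the pair has already joined spontaneously. Each flat result seems to come from doing a job already done.

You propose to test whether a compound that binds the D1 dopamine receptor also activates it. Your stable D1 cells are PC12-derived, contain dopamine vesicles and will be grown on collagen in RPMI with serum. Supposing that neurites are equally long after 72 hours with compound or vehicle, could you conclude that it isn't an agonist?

Your sample also has the means to treat itself, so equality could mean that both groups were stimulated. These cells make neurites unbidden, even after selection, with their dopamine probably acting as the stowaway ligand or spontaneous bond does. You might discard a real agonist.

Because cells renew their supply, washing won't suffice. Grow and plate them with the antagonist haloperidol at 10 µM, rinse it out thoroughly next day, and test compound and vehicle under 10 µM reserpine to deplete dopamine. Include 10 µM SKF81297, and take a negative result seriously only if this known agonist restores outgrowth under reserpine.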